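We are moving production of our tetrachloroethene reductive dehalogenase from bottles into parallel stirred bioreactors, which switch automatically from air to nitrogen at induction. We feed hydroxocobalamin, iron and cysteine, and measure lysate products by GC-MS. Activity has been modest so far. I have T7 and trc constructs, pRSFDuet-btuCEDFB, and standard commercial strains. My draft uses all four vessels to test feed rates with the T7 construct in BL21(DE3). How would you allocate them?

Settle the host first, since faster growth cannot ensure cofactor insertion. Use the trc construct throughout, assigning two vessels to DH5α and two to BL21(DE3). Within each pair, give one your uptake plasmid and the other empty pRSFDuet.

DH5α may win by a wide margin even unaided. Keep its helper vessel despite the missing T7 polymerase, because this high-copy plasmid can raise both cobalt content and activity about twofold. These expectations come from very few enzymes and may shift in reactors. Repeat the run, rank by product per gram of cells, and then optimize feeding.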